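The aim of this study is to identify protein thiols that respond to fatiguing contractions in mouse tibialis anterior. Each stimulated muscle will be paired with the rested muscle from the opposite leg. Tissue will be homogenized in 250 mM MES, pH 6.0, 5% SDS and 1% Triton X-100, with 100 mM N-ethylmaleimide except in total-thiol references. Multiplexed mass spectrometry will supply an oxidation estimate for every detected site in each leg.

Homogenates will enter SP3 magnetic bead cleanup at their original pH of 6.0. Although conventional binding buffers are mildly alkaline, protein is captured well from this MES and detergent mixture, and the blocking reagent does not prevent it. No titration or buffer exchange is scheduled, since either would be an extra operation without a purpose.

Samples will be sheared and held at 55 °C for 30 minutes. For each, 1 mg of protein in 500 µl will be mixed with 5 mg of drained carboxylate beads and 500 µl of absolute ethanol. Five washes in 80% ethanol will follow magnetic collection. The pH will first rise at digestion, performed in 50 mM HEPES, pH 7.7, with one part each of trypsin and Lys-C per hundred parts protein.

Pooling the digest with a further elution should return about half the input or more. This figure covers the entire preparation and will be recorded as overall yield. Equal peptide amounts will proceed to thiol enrichment and labeling, and oxidation will be tested as a paired difference within each animal.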